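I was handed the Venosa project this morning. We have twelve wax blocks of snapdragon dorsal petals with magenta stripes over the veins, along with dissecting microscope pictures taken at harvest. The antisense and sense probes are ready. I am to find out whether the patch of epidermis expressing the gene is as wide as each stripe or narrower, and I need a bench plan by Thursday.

Ordinarily I would measure stripes on the harvest pictures and expression on the slides, but shrinkage alone could then make expression look narrower. I need both widths from the same cells.

That should be possible. Soluble as it is, snapdragon anthocyanin can last through embedding and only disappear once dewaxing and hybridization begin. So Thursday starts at the microscope. I will photograph each dried, unstained section in its wax, with camera settings locked and slide position noted. Nothing goes into solvent until I have opened the files and seen the stripes.

After developing the signal, I will return to those fields and align on vascular bundles and oddly shaped cells. I will score pigment and signal separately across several flowers, using spare landmarks to estimate alignment error. Differences below that error stay unresolved. The sense slides will reveal any leftover colour posing as signal.

I have no measure of how faithfully pigment stays put, so small differences need checking against fresh hand sections. If the stripes have bled, I am back to the harvest pictures.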